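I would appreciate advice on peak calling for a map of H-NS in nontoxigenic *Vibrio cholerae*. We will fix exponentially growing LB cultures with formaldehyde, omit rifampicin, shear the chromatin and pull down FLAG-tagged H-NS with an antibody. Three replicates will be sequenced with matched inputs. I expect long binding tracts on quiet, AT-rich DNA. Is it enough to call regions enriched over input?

Your DNA is selected by an antibody, so bound regions should be enriched and positive peaks are the right target. Negative domains matter in IPOD-HR, where recovery depends on a phenol-chloroform interphase and some quiet H-NS regions are depleted in a strain of this species. Your pull-down collects no interphase.

Align the reads, run a broad-peak caller against each matched input, and check that the replicates agree and that known H-NS targets appear. Use the reproducible enriched tracts as your binding map.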